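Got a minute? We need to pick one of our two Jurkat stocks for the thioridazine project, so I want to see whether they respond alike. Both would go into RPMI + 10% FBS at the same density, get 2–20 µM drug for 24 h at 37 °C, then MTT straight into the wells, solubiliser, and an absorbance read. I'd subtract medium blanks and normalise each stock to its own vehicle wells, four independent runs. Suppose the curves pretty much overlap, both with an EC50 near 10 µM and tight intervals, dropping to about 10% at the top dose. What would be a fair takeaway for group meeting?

Your blanks are medium alone and the drug stays in the wells during the MTT step, so any colour that thioridazine generated by itself would be counted as cells. That can't amount to much here, though. Such background should be greatest at 20 µM, where the whole signal is only about 10% of vehicle, and both stocks would get the same contribution, so it wouldn't hide a real difference between them.

I'd take the overlap at face value. Normalising each stock to its own vehicle handles differences in baseline MTT reduction, your doses span most of the response, and four independent runs with tight intervals would have revealed a sizeable shift in potency.

For group meeting, you could say, "The two stocks respond alike to thioridazine over 24 hours, with EC50s near 10 µM and about 90% loss of viability by MTT at 20 µM." Show the overlaid curves and the EC50 ratio with its confidence interval. Either stock will do, so pick the one with lower passage or better records.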